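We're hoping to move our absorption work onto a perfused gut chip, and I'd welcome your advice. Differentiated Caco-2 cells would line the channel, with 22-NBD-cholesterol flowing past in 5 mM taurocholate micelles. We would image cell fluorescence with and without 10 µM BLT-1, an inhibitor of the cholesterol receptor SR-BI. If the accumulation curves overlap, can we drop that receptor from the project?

Overlap wouldn't justify dropping it. In conventional Caco-2 cultures fed those micelles, BLT-1 spares NBD uptake while blocking over half of 21-methylpyrenyl-cholesterol uptake. If that carries over to flow, your images will miss the inhibition.

Don't assume NBD is passive, either. Labs disagree, and the absorption drug ezetimibe can lower its Caco-2 uptake at high doses, so test that drug and SR-BI knockdown on your chips.

Start with each probe at 5 µM, with and without BLT-1. Measure pyrene in lysates if your optics lack 330/400 nm excitation/emission, and build the assay around the tracer that responds.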